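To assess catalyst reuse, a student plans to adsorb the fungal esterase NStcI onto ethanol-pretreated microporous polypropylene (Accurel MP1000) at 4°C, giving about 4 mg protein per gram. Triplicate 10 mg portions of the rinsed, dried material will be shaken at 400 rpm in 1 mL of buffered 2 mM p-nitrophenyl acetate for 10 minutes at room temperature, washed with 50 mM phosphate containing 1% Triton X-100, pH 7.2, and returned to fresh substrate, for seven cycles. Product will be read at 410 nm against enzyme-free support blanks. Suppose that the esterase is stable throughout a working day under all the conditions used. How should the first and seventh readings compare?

A stable enzyme will only give steady readings if it stays on the support, so I'd look at what each step does to that attachment. NStcI is held on polypropylene mainly by hydrophobic contacts. The ethanol serves to wet the pores before loading, and any damage from drying precedes the first reading. Phosphate buffer and brief shaking should remove little beyond loosely held protein, since hydrophobic adsorption generally withstands aqueous rinsing well.

The Triton X-100 is another matter. At 1%, it is roughly 16 mM, some sixty times its critical micelle concentration. It coats polypropylene and the protein's hydrophobic patches, competing for the very contacts that hold the enzyme, which is why such solutions are used to strip lipases and esterases from hydrophobic supports. Each portion starts with only about 40 μg of protein and gets six washes before the seventh reading. Even a 30% loss per wash would leave about 12%, and the first wash could easily remove more. The enzyme-free blanks correct for spontaneous hydrolysis but cannot show this loss.

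The readout could also hide the early decline. If 40 μg consumes most of the 2 μmol of substrate within ten minutes, readings will stay near a ceiling until much of the enzyme has gone. Check that conversion is low and dilute the product into the linear absorbance range.

I'd expect the seventh reading to be far below the first, possibly near the blank, with the largest loss of enzyme in the first washes. The exact fraction needs measuring, but the decline would reflect active enzyme being washed away, and shouldn't be reported as inactivation. Have the student wash with detergent-free phosphate, which should keep the readings much closer, and run a Triton set alongside. Assaying those washes for esterase activity against a Triton-containing blank should locate the missing enzyme.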